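Archived rabbit serum may give the same parasite inhibition on retesting, while serum from new rabbits given the same vaccine has a different potency. Nobody knows why, but the assay's consistency plainly says nothing about variation between cohorts.

Mouse cohorts can similarly disagree on whether a drug slows aging or lowers baseline mortality, each with narrow intervals, probably because the fitted parameters compensate for each other. Both estimates omit uncertainty from something sampled only once.

Take a case from synthetic biology.

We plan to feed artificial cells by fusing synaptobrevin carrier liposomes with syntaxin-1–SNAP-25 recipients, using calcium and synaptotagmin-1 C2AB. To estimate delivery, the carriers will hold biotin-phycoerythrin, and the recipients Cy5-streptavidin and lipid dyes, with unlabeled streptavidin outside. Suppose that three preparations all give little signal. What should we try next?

The thing sampled once is the allocation of probes, and fresh preparations, like retested serum, will miss any error it brings. With C2AB, this allocation can give far weaker lipid and content signals than the opposite one, so a usable delivery system might be discarded.

Another cohort of liposomes is not enough, because the labeling itself must change. Put Cy5-streptavidin and 1.5 mol% of each dye in the carriers, and biotin-phycoerythrin in the recipients. Run these beside the original arrangement, matching size, lipid concentration and protein incorporation. If the signals rise, do not count that as improved delivery. Report both orientations, and use neither, nor their mean, as the extent of fusion.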